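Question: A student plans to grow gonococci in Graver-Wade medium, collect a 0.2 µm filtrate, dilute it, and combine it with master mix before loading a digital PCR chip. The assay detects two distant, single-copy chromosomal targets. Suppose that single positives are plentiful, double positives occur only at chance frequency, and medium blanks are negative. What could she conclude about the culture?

Model answer: The sample encounters reagents before being divided, so we should ask whether that encounter could create the signal. It can when breakable particles release material that then spreads among wells. In a whole gonococcal suspension, PCR mix can lyse cells and inflate the apparent free DNA, so cells should enter the wells first.

That artefact requires cells in the mixing tube, and this filter removes them. The reagents have nothing to lyse, so ordinary premixing is appropriate.

She can conclude that the culture fluid contains extracellular gonococcal DNA, with the two targets on separate fragments as assayed. The result says nothing about intact cell numbers. She should apply the usual Poisson and dilution corrections and report each target's concentration in the filtrate.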